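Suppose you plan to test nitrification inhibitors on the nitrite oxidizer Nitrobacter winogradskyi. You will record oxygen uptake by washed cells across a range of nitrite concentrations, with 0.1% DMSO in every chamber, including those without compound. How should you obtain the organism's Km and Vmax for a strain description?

Control rates follow v = aVmax·S/(bKm + S), where S is substrate concentration and a and b represent solvent effects. Fitting therefore returns aVmax and bKm, with no warning. In washed Nitrosomonas europaea and Nitrosospira multiformis, your dose makes both factors about two-thirds. Labs' results differ, and Nitrobacter needs its own check.

Run saturating curves with and without DMSO, then divide corresponding parameters to estimate a and b. Judge inhibitors against DMSO controls. Unless both factors' confidence intervals fit your preset tolerance around one, describe the strain using solvent-free values.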